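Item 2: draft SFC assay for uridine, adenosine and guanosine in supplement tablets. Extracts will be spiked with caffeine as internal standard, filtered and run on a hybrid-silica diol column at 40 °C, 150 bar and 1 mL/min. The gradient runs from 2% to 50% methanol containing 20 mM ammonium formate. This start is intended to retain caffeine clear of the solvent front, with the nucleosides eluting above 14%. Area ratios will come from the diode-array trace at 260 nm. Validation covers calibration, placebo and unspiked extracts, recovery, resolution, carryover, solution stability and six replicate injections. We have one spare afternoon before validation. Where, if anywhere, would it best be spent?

The 2% start is the most demanding part of this method. Ammonium formate is poorly soluble in carbon dioxide containing little methanol, and it can accumulate on a polar column and move off as the gradient rises. However, the salt arrives with the modifier, so its overall starting concentration is only about 0.4 mM. A shifting salt background could disturb ionisation in a mass spectrometer, but formate and methanol absorb very little at 260 nm, where all four compounds absorb strongly. Any baseline feature large enough to affect integration would appear in the placebo runs.

Caffeine elutes under different conditions from the nucleosides, which might seem to weaken it as an internal standard. With ultraviolet detection, though, its job is to correct for injection and volume differences, and that does not require coelution. Delivering modifier at roughly 20 µL/min could make its retention less steady, and a polar sample solvent could distort its early peak. Both are real risks, but they would be evident in the six replicate injections and resolution measurements. Raising the starting percentage in anticipation would only push caffeine towards the solvent front.

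The tablets raise other possibilities. Some supplements contain caffeine, which would inflate the internal standard area, but the unspiked extracts will reveal that. Guanosine has limited solubility and could be lost during extraction, on the filter or while standing, and caffeine would not track those losses. Recovery and solution stability test for this. Calibration covers the working range, while the placebo and carryover runs cover excipient interference and material retained between injections.

Each plausible failure is therefore either of little consequence with this detector or directly exposed by the planned validation. A preliminary afternoon would largely repeat the same injections, and nothing described suggests a failure likely enough to justify doing them twice. Leave the method as drafted and use the time to begin validation.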